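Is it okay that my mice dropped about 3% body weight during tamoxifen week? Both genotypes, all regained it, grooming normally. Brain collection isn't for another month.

Yes, that's fine. A dip of about 3% is common during tamoxifen dosing, usually from a brief drop in appetite plus the handling and oil injections. Both genotypes lost weight, all recovered and they're grooming normally, so nothing here suggests a problem with the knockout.

Carry on as planned. Another month gives plenty of time for the acute effects to settle before you collect brains. Weekly weights and routine checks are enough, and I'd only involve the vet for renewed weight loss, hunching, a swollen abdomen or anything that meets your protocol's limits.

Keep the weights with the dosing records for your methods section. For the next cohort, a little moistened chow on the cage floor, offered to both genotypes, can soften the dip.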